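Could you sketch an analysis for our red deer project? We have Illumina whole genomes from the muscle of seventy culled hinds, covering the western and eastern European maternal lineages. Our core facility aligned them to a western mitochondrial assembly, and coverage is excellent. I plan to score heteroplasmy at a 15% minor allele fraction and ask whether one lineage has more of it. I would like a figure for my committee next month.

A quick figure could show eastern hinds as more heteroplasmic simply because they are farther from your assembly. Neither excellent coverage nor your cutoff rules that out, and tightening mapping quality is no cure.

Use the facility's alignments only to build a coding-region tree and place each hind. Keep the noisy animals for now.

Next, find a complete mitogenome near the root of each lineage, avoiding any with gaps, nonsense variants or many private mutations. Run all hinds against each separately, holding settings constant, and tally mixed and missing coding sites. Within each lineage, compare the two runs with a paired rank test. Higher counts on the opposite reference in both directions indicate bias. Evidence across species is thin, so this tells you how much it matters in deer.

Most importantly, draw your figure from eastern hinds on the eastern reference and western hinds on the western one. Show the comparison before and after removing outliers. If an initial gap vanishes, it was probably an artifact, although that does not establish equal true heteroplasmy.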